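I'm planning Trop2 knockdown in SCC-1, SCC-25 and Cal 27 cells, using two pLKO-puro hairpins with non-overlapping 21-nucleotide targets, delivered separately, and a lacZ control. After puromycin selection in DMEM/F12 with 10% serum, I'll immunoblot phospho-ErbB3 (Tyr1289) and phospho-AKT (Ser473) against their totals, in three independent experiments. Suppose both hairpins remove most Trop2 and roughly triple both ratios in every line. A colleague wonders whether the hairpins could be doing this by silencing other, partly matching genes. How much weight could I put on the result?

You could put considerable weight on it. It would be strong evidence that losing Trop2 increases ErbB3 and AKT phosphorylation in these cells.

Hairpins do silence partly matching transcripts, mainly through their short seed sequences, but those effects depend on the individual sequence. Two non-overlapping hairpins will ordinarily have different seeds and largely different unintended targets. For your colleague's explanation to hold, each would have to hit some other gene that happens to raise both phosphorylation ratios by about the same amount, in all three lines. That is far less likely than both acting through the target they are known to share.

The lacZ control covers transduction, puromycin selection and hairpin expression in general. Normalizing to the totals shows that the change reflects phosphorylation rather than just protein abundance, and three independent experiments establish reproducibility. Show each hairpin separately beside its Trop2 blot, and report that Trop2 depletion raises relative phosphorylation of ErbB3 Tyr1289 and AKT Ser473 roughly threefold.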